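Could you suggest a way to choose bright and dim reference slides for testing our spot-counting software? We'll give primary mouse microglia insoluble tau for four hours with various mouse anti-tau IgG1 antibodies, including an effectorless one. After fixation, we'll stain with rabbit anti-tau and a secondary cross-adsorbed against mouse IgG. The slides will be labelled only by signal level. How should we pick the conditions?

Most people would worry about detecting the treatment antibody, but your cross-adsorbed secondary deals with that.

Your endpoint does reflect both intake and disposal, and such measurements mislead when someone reads them as a rate. With low-dose tau, Fc-competent antibodies can leave microglia dimmer than control, while effectorless ones leave them brighter, probably because the tau is poorly digested. Anyone equating brightness with antibody performance could get the order backwards.

You, however, need only the signal left at fixation. A bright slide tests your software equally well whether the cells ate more or digested less. Image all conditions at the same unsaturated settings, measure above-background spot area per cell, and take the highest and lowest.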